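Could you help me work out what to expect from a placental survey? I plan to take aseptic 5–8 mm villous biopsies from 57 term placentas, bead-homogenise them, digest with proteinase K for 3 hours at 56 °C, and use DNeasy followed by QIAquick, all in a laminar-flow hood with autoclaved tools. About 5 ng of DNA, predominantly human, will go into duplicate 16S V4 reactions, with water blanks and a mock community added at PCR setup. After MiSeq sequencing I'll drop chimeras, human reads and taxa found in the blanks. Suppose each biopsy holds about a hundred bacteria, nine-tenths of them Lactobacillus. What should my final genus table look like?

Let's start with what the sequencer sees: any amplifiable template in the tube, whatever its origin. So how much of ours gets there? A hundred bacteria carry roughly 500 copies of the 16S gene. A biopsy this size holds tens of micrograms of human DNA or more, so taking 5 ng samples roughly one ten-thousandth of it. We get about 0.05 bacterial copies per reaction, even with perfect lysis and recovery. Most reactions contain no placental bacterial template.

What else can amplify? We have human DNA, bacterial DNA in the PCR reagents, and whatever came from the beads, proteinase K and two column kits. Autoclaving and laminar flow don't remove reagent DNA. Our water blanks join at PCR, so they miss everything from extraction. Those contaminants are diluted along with the sample, but they only need to exceed a few hundred copies per extraction to outnumber our target. Filtering also misses sporadic PCR contaminants and reads leaking from the mock community.

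Now let's imagine sterile placentas. We would get practically the same table.

So we should expect few usable reads, poor agreement between duplicates, and a patchy list of contaminants, plausibly Ralstonia, Bradyrhizobium, Pseudomonas or Cutibacterium, depending on reagent lots and what the filter removes. Lactobacillus would be absent or sporadic, nowhere near a consistent 90%. Before running all 57, we should carry blanks through the whole extraction and spike tissue with about a hundred cells, testing recovery by qPCR. Detecting this load will probably require host DNA depletion and much more of each extract.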